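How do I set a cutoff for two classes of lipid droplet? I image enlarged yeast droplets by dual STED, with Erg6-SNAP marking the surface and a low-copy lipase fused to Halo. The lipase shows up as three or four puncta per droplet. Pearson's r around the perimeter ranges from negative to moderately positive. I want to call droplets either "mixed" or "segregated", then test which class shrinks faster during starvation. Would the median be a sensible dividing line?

Any cutoff here risks sorting droplets by detection luck. With partial labelling and few photons per STED spot, those puncta can establish that the lipase is at the surface without giving a usable intensity profile. Noise scatters individual coefficients and pulls their average towards zero, so dim droplets will tend to land in your "segregated" class.

Make an Erg6-Halo, lipase-GFP strain. Halo tends to label more densely than SNAP, which helps the outline. Record GFP confocally, then Erg6 by STED with silicon rhodamine, and check alignment. Trace each perimeter in STED, sample both channels along it, and compare Pearson's r with circularly shifted versions of the same profiles.

Before defining classes, plot r against lipase intensity among droplets of similar size. Keep touching droplets separate, since unresolved surfaces can inflate r. Near-zero values from dim droplets, or those under about 250 nm, do not demonstrate segregation.

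The GFP advantage has been judged by signal quality only, so check repeat frames in your weakest condition. Any classes you find will apply at confocal resolution.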